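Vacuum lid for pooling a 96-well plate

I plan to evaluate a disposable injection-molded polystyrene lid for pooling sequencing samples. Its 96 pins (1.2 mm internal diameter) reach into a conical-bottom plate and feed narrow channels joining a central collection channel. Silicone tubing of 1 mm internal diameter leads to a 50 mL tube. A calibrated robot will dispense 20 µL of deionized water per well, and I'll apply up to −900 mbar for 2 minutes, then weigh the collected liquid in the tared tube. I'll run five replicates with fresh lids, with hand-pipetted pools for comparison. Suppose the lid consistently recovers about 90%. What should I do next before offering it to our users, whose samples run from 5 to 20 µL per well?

A full plate at 20 µL per well contains 1,920 µL, so 90% recovery means that about 190 µL is missing, or 2 µL per well. What matters is whether that loss shrinks with the sample.

Most of it probably will not. The liquid left below each pin and the droplets held in channels depend mainly on geometry and wetting. Tubing of 1 mm bore holds about 8 µL per centimetre, so even a few stranded slugs matter, and once wells empty, air can bypass what remains. If the loss stays at 2 µL per well, recovery will be about 80% at 10 µL and only 60% at 5 µL. Its location also matters. Loss in the shared tubing mainly reduces yield, whereas uneven residues in individual wells distort representation. Residues of 1 and 3 µL give deliveries of 19 and 17 µL from large samples, but 4 and 2 µL from small ones. Total weight cannot reveal that twofold imbalance.

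Evaporation could account for some missing mass, roughly tens of microlitres if a few litres of air pass through. That would spare the DNA, but it is unlikely to explain the whole deficit.

The 90% figure should therefore not be offered for the full range, since recovery at 5 µL will probably be nearer 60%. The next step is to repeat the comparison at 5, 10 and 20 µL in the users' actual buffer, whose detergent or glycerol may change retention, and plot lost volume against input. Residual dye in each well, or a barcoded pool, will show evenness. If the fixed loss is confirmed, small samples should be diluted to 20 µL before pooling, or a buffer rinse should be validated, with a minimum working volume stated in the instructions.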